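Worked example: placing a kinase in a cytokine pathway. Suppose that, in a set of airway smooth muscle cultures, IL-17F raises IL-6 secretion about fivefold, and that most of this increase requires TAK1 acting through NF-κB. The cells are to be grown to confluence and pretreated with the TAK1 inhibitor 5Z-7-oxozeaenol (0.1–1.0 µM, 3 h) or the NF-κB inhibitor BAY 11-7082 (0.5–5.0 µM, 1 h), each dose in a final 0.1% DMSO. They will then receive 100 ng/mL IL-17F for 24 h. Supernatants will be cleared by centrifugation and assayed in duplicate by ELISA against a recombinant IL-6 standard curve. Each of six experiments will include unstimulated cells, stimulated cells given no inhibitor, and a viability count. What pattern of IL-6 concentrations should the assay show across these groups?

If I imagine being misled here with every control looking fine, my first suspect is DMSO, since the stimulated cells without inhibitor aren't explicitly given it. To mimic the drugs, it would have to erase most of a fivefold induction, and 0.1% usually does little. It is also constant across doses, so it cannot produce a graded decline. I'd add it to the comparison wells without expecting a different answer.

My other suspect is off-target inhibition in living cells, which a viability count would miss. Both compounds react with other proteins, so the top doses might exaggerate suppression somewhat. That limits how firmly the drugs alone could establish the pathway, but TAK1 and NF-κB dependence is given here, and these are reasonable concentrations. Both act covalently, so pretreatment should give lasting inhibition.

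I therefore expect low but measurable IL-6 from unstimulated cells, about five times as much with IL-17F alone, and a dose-dependent fall with either inhibitor. Taking baseline as 1, my rough estimate is 1.5–2.5 at 1 µM oxozeaenol or 5 µM BAY 11-7082, with lower doses lying between that and 5. Viability should stay largely unchanged.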